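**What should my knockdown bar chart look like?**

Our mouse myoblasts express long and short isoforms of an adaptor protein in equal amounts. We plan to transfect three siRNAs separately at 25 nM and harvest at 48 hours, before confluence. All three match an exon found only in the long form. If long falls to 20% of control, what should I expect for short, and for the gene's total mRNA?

**Best answer**

Most people would worry about the siRNAs cutting the short transcript, but it lacks the exon that they match.

The harder part is that you are removing one of two products with a common source and forecasting the other. A precise intervention fixes what is hit first, but leaves the cell free to respond, so a related product can move without being touched.

Here the tempting forecast is 100% for short and 60% for the total. In mammary epithelial cells, however, isoform-specific siRNAs often raise or lower the sibling reproducibly, usually by less than the target changes. The direction depends on the siRNA. Compensation may be responsible, though that is unproven, and indirect effects of short seed matches are also possible. For myoblasts, treat this as a suspicion to test.

I would therefore expect a skewed ratio, and leave the height of the short bar open. Purely as arithmetic, long at 0.2 of control gives a ratio shift of 0.14 if short is at 1.4, and 0.29 if it is at 0.7. Pencilling in 100% would understate the skew in the first case and exaggerate your selectivity in the second.

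Run qPCR for long, short and a shared region with every siRNA, in three independent transfections. Express each relative to a non-targeting control, and include a second, independent control transfection to gauge noise. With your equal starting amounts, the shared region should be near the average of the two isoform levels. Accept a shift in short as real if it recurs and exceeds control variation, then plot long, short and their ratio for each siRNA separately.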